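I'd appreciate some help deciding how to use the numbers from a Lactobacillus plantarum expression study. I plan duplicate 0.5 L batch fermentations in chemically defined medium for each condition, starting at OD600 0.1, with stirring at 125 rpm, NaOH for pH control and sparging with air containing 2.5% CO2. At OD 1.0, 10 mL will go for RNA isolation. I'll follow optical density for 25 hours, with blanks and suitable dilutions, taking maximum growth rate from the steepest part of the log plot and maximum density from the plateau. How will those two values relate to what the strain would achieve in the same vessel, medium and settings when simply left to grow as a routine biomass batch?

In a pH-controlled batch, maximum growth rate is set by the strain, medium, temperature and gas supply, while final density depends on nutrient exhaustion and lactate accumulation. Your expression runs and a routine biomass batch share all of these, including dilution by the added NaOH.

The one extra intervention is the RNA sample. Taking 10 mL from 500 mL removes 2% of the culture, but cells and medium leave together, so their concentrations do not change. The slight drop in volume will have a negligible effect on mixing and aeration, and the RNA processing happens outside the vessel. The remaining culture carries on along the same curve, with about 2% less total material at harvest.

Both values should therefore match those of a routine batch within ordinary run-to-run variation. You can use them directly as the strain's maximum growth rate and maximum OD600 for each condition. Take the rate from the slope of ln(OD) against time, and report both duplicates with their mean.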